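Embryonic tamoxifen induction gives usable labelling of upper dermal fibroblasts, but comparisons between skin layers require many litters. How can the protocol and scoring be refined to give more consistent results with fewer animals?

The biggest saving comes from comparing layers within each animal, so that differences in induction partly cancel. Score the percentage of PDGFRα-positive cells labelled in each layer, blind, using fixed anatomical boundaries and about 200 cells per layer across three to five spaced sections. Count dermal sheath separately. Analyse paired values per animal, with litter as a random effect.

With Lrig1-CreER, efficient E16.5 induction can also label reticular fibroblasts, so don't discard animals for that. Establish efficiency in a pilot litter and check leakiness in uninduced controls.

To tighten induction, use a short mating window, dose by weight at a fixed hour with fully dissolved tamoxifen, and sample one body site. If timing still varies, 4-hydroxytamoxifen gives a sharper pulse.

Homozygous reporter breeders make every Cre-positive pup usable, and collecting at E18.5, where the question allows, avoids delivery losses. Rescore existing slides to estimate variance for a power calculation, keeping at least three litters.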